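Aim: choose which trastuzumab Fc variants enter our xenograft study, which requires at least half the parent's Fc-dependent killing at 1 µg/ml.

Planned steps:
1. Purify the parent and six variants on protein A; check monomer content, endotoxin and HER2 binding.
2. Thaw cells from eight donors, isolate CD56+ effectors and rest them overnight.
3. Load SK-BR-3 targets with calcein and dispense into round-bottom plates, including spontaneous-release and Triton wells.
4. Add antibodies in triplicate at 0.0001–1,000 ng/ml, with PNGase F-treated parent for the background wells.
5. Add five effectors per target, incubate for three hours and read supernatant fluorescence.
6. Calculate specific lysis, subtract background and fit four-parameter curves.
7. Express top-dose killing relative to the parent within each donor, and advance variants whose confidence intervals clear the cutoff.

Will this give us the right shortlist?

Our decision rests on a ratio, variant killing minus background over parent killing minus background, so let's examine each part. The top dose of 1,000 ng/ml equals the required 1 µg/ml. Saturation there could hide potency differences, but the criterion concerns killing at that concentration, so this is acceptable. Donors will differ in CD16 genotype and recovery from thawing, which the overnight rest and within-donor comparison reasonably handle. Calcein leakage is covered by the spontaneous-release wells.

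That leaves the background. In principle, deglycosylated parent is attractive, because it still binds HER2 while losing most CD16 binding. However, PNGase F digestion of folded IgG can be incomplete, and none of the listed checks would reveal that. SK-BR-3 cells carry abundant HER2, and trastuzumab can give half-maximal killing at roughly a few nanograms per millilitre. Our top dose is far above that. Deglycosylated molecules would compete for HER2, softening the effect, but a small glycosylated fraction could still put enough active Fc on each target to trigger killing.

Would that cancel in the ratio? Suppose, purely for illustration, that the parent gives 60 percent lysis, a variant gives 40 and true background is 10. The variant retains 30 over 50, or 60 percent, and passes. If residual activity lifts background to 30, it scores 10 over 30 and fails. We would selectively lose intermediate variants, precisely where the cutoff matters. Spontaneous-release wells cannot warn us because they lack effectors. The bottom of the titration might, but the planned calculation never makes that comparison.

I am confident about the direction of this risk, though unsure of its size with this preparation. We should make one change, using trastuzumab F(ab')2, cleared of intact antibody and matched in molarity, for the background wells. As one precaution, we should confirm in each donor that it matches effectors plus targets without antibody. With that baseline secured, the remaining steps should give us a trustworthy shortlist.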